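A quick look at early chick retina stained for neurofilament-M suggests an abundance of ganglion cells. Some are actually precursors of other neurons, which make the protein in passing. They can even migrate toward the same surface, so position does not expose the mistake.

A routine cytometry gate makes a related error. Discarding everything with CD14 is supposed to clear away monocytes, but in human liver it also removes genuine CD8 T cells, including strong cytokine producers. In each case, a familiar identifier covers more cell types than its user intends. Please bear this in mind when booking depletion work such as the following.

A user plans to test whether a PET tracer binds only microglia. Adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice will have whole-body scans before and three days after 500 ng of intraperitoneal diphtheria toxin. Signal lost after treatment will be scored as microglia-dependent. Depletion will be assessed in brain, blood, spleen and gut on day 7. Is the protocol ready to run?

The scoring assumes that genes which distinguish a cell from its neighbours also distinguish it from everything else in the body. Distant lineages often share such genes, and their contribution gets added to the target's.

Like the chick precursors and liver T cells, lung interstitial macrophages meet the rule, actively expressing both drivers. If they bind the tracer, their loss would be scored as microglia-dependent, making the tracer seem more selective than it is. About a tenth of the proposed dose already removes them, so lowering it is unlikely to give selective microglial loss.

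We would ask for a pilot first. Choose organs from expression of both genes throughout the body, with lung obligatory. Use 0, 50, 150 and 500 ng, toxin-treated receptor-negative controls, and harvests on days 1, 3 and 7. Scan a 50 ng group on day 1 as well, confirming afterwards that microglia are intact and the lung cells depleted.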